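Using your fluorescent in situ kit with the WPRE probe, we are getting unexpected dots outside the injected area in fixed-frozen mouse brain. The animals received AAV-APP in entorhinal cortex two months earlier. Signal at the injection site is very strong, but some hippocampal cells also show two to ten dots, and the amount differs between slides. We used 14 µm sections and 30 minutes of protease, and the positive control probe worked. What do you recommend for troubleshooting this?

These dots most likely represent real vector RNA or DNA, since entorhinal cortex and hippocampus are directly connected and the probe can detect both. Variation between slides may reflect section level or digestion.

1. Run the negative control probe on adjacent sections and WPRE on uninjected brain. Dots in either indicate background. If they appear in several channels, suspect autofluorescence.
2. If background is present or nuclei look damaged, compare 15, 20 and 30 minutes of protease, use fresh wash buffer and prevent drying.
3. If controls are clean, pretreat adjacent sections with RNase or RNase-free DNase. RNase-sensitive dots indicate transcripts, while DNase-sensitive dots indicate vector genomes.

Process comparison slides together and set hippocampal exposure separately from the injection site. If you are studying APP spread, treat cells above background as potentially transduced. Check for entorhinal neuron loss too, since degenerating terminals may release vector into the hippocampus even when a reporter-only control is clean.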